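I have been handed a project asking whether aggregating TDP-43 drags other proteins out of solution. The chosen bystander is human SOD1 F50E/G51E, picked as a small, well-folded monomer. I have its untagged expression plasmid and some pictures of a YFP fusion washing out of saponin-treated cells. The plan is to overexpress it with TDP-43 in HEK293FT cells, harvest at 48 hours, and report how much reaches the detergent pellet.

The pictures show a fusion, but I will be spinning down untagged protein. That matters because untagged F50E/G51E, however well it folds after purification, becomes roughly as insoluble as the ALS mutant A4V in these cells by 48 hours. I could get a convincing band with TDP-43 contributing nothing. Saponin release tells me about diffusibility and cannot certify detergent solubility.

My first transfection will therefore omit TDP-43. I will keep the planned construct, cells, expression level, harvest and detergent, run wild-type SOD1 and A4V in parallel, and divide each pellet signal by its supernatant signal. I need the bystander to sit near wild type, and I doubt it will.

I can screen lower expression or other interface substitutions, rechecking dimerization for new variants, but neither is a proven remedy. If the baseline stays high, I will compare ratios with and without TDP-43 at 24 and 48 hours. I cannot assume a constant background to subtract, so I will report any change as an effect on solubility and test association separately.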